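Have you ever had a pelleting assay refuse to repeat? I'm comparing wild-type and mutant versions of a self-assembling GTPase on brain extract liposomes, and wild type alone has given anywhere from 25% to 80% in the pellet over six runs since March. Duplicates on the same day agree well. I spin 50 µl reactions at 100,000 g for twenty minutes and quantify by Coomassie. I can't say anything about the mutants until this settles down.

This is a common problem with pelleting assays, and I'd suspect the liposomes first. Good duplicates point to something that changes between days, and brain extract varies between lots, oxidises in storage and gives different vesicles depending on handling. Use one lot, stored as single-use portions in glass under argon at minus 20 °C or colder. Keep drying, hydration and extrusion identical, and use the vesicles within two days.

Next comes the protein, since preps, storage time and thawing all affect assembly. Use single-use aliquots, pre-spin at 100,000 g and measure the concentration afterwards. Third is the reaction itself, because self-assembly depends steeply on salt, temperature and nucleotide. Count the salt arriving with the protein stock, and fix the incubation time and rotor temperature. If you add GTP, it may be running out before or during the spin, so try a non-hydrolysable analogue.

Start by lining up your six results against lipid lot, liposome age and protein prep. A steady drift since March suggests ageing, while a jump suggests a batch change. Then, in one afternoon, cross old and fresh liposomes with two protein preps or aliquots of different ages, including a no-lipid tube for each protein. Whichever ingredient the result follows is your culprit, and a substantial pellet without lipid means self-assembly or aggregation. If everything agrees, vary the salt by 25 mM either way to see how sensitive the assay is. A trace of rhodamine-PE is worth adding, as it makes the pellet visible and shows whether all the lipid comes down.

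The mutants needn't wait for perfect reproducibility. Run them beside wild type on the same liposomes at three or four lipid concentrations, since saturation can hide a defect. Quantify pellet over pellet plus supernatant on one gel, and compare within each day across three independent runs. If the no-lipid background stays high, switch to flotation, which separates membrane binding from self-assembly.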